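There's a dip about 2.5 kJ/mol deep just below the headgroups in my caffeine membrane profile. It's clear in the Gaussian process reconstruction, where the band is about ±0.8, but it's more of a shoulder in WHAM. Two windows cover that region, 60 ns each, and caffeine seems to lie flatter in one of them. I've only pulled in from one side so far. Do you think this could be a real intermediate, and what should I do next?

It could be real, since caffeine plausibly sits just below the headgroups, but I wouldn't call it an intermediate yet. My first suspect is slow reorientation: two windows stuck in different orientations can produce a dip, and the GP band won't include that error. Next come membrane deformation or water dragged in by the pull, then a GP length scale that exaggerates a shoulder.

Start with the data you have. Plot ring tilt and water contacts against time in both windows. Repeated flips are reassuring, while one persistent orientation per window suggests trapping. Compare the two 30 ns halves, and refit with the length scale halved and doubled. If you fixed the GP noise at the sampling errors, also refit with it inferred and see whether the dip survives, since too little noise can shorten the length scale and turn scatter into features. Then calculate the dip's depth relative to its lower rim from posterior samples, because the ±0.8 band isn't the error on that difference.

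Next, rerun both windows from flat and upright starts, including configurations pulled outward from the center, with three replicas of about 100 ns each. Add a window between them and one on either side. If the orientations still don't mix, use replica exchange between windows or bias tilt as a second coordinate.

I'd believe the dip if it survives both directions, exceeds about twice its replica standard error and emerges in WHAM too. Even then, 2.5 kJ/mol is only about kT, so describe it as a shallow preferred location.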